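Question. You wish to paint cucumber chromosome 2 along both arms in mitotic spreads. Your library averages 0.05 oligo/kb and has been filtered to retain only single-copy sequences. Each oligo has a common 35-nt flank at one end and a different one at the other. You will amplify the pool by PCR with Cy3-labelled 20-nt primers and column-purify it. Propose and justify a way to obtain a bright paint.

Model answer. Boosting a signal raises fears of lighting up repeats across the genome, but these have already been filtered out, so the heterochromatic centre of chromosome 2, including much of the long arm, has no oligos and will stay dark however bright the rest becomes.

More relevant is that the probe is designed as one strand and delivered as two. When both halves of a duplex can bind a target, each brings its own unpaired ends. Any detection scheme based on the designed strand alone therefore reaches only half the available sites.

Here the library is too sparse to rely on primer dyes, so its flanks must recruit labelled secondary oligos. One strand offers flanks A and B, and the other offers their reverse complements. A strand can carry one primer dye plus two dyes per occupied flank. The obvious pair of secondaries gives an average ceiling of three dyes where five are possible, and oligo-poor stretches may be lost from view.

I would therefore use four secondaries, representing both flanks and both reverse complements. They can anneal to one another in solution, so counting sites cannot prove a benefit, but in practice four paint more brightly than two. I would omit the 2 nt beside the genomic segment, order the four 33-mers with Cy3 at both ends, and premix them at 10 µM. About 1 µL each of premix and probe goes into 18–20 µL of hybridization mix, which is denatured and left on the denatured slide overnight at 37°C. The probe can stay double-stranded, since single-strand preparation brings no clear gain.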